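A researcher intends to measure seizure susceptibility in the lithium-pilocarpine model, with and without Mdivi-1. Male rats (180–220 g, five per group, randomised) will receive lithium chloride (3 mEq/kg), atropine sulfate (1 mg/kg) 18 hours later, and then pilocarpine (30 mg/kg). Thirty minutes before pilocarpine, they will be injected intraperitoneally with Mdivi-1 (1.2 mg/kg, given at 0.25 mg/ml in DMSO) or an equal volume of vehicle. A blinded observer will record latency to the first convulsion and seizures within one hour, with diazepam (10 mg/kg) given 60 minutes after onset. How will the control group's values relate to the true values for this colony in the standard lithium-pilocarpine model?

The controls represent the standard model only if their vehicle injection has little effect. Small amounts of DMSO are often tolerable, so the dose needs working out. Delivering 1.2 mg/kg from a 0.25 mg/ml solution takes 4.8 ml/kg, or about 1 ml for a 200 g rat. Since DMSO has a density of 1.1 g/ml, every animal receives roughly 5.3 g/kg of undiluted solvent.

That is a very large dose, on the order of half the acutely lethal intraperitoneal dose. DMSO is absorbed quickly, enters the brain and persists for hours, so it will be present throughout the observation period. At several grams per kilogram it can depress activity, lower body temperature and alter neuronal excitability. It also irritates the peritoneum and shifts fluid into it, which could change how pilocarpine is absorbed or distributed. Delayed or fewer convulsions are plausible, but DMSO's effects on seizures vary with dose and model, so neither the direction nor the size can be predicted confidently.

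Both groups receive the same solvent load, so their comparison still tests Mdivi-1 in DMSO-treated rats, although a large solvent effect could mask or modify its action. Randomisation and blinding cannot reveal a shift shared by both groups, and no group here provides the ordinary baseline.

The researcher should make a concentrated stock, for example 12 mg/ml, which needs only 0.1 ml/kg of DMSO, and deliver it in an aqueous vehicle that keeps the drug evenly dispersed. A saline group alongside the matched vehicle group would measure any remaining effect.

As planned, the control values cannot be taken as the colony's true lithium-pilocarpine values. They will describe rats given a heavy dose of DMSO, and may differ substantially in both latency and seizure count.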